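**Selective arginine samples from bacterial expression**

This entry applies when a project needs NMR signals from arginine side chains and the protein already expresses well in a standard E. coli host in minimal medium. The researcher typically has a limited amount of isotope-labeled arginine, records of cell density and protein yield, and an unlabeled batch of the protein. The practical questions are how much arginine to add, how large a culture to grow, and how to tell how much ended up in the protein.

Arginine incorporation in non-auxotrophic E. coli depends sigmoidally on dose: it remains low until about 40 mg/L and surpasses 85% at 80–120 mg/L. Counting the arginine in new biomass and product suggests only 30–50 mg/L, which is inadequate despite feedback inhibition and ample glucose and ammonium.

1. **Fix the dose before anything else.** Take 80 mg/L of free arginine (about 0.45 mM) for economy or 100–120 mg/L for headroom. Below this range, a modest saving sacrifices a large share of the signal.
2. **Account for the counterion.** Scale hydrochloride masses by 1.2 so that the true dose is reached. Bind trifluoroacetate salts to a cation exchanger and elute the free amino acid with dilute ammonia.
3. **Let supply determine volume.** Divide the available free arginine by the dose, since diluting scarce label wastes it. Any benefit of ornithine or spermidine is too uncertain to rely on untested.
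4. **Run a pilot, because outcomes across labs are inconsistent.** With dense cultures, long inductions, D2O or different strains, cover about 40–160 mg/L and pick the start of the fitted sigmoid's plateau. The threshold cannot be assumed for auxotrophs, eukaryotes or cell-free reactions.
5. **Keep to the schedule these doses suit.** Supply arginine at an OD600 near 0.6, induce after 30 minutes, and express at 37 °C for around three hours.
6. **Normalize the spectra.** Acquire 1H–13C HSQCs of labeled and concentrated unlabeled protein. The mean labeled/unlabeled height ratio of natural-abundance methyls, s, cancels differences in concentration and scans.
7. **Measure the arginines.** Obtain the equivalent ratio, R, for Cδ–Hδ peaks near 43.5/3.1 ppm, skipping noisy reference peaks. Deuterons at β and γ lower the carbon shift by about 0.2 ppm.
8. **Report the residue average of 0.011 × R/s.** Natural 13C abundance supplies the 0.011. Mark the value as an estimate, since deuteration can boost heights by narrowing lines.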